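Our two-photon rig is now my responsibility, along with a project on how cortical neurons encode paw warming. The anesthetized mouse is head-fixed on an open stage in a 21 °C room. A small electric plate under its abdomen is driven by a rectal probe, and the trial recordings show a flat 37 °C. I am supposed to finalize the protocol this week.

That flat trace tells me the controller works, but not how hot it drives the plate. The contact's excess over core is roughly the animal's net heat loss divided by the product of contact area and conductance per unit area. I have cold air and a small contact, and both raise it.

Water-heated scanner cradles can put belly skin at 44–47 °C while the back is around 35 °C. Those numbers may not transfer to my plate, but the heat balance does. Anything beyond about 40–42 °C could add ongoing nociceptor activity to an experiment about gentle warmth.

I will slip a thin, calibrated probe under the animal, directly above the heating element, once its core has stabilized. I will log mid-trunk, chest, back and air separately. If the hottest contact is over about 39 °C, I will enclose the stage and hold the air near 36 °C, letting the controller back off. Then I will check that belly, back and core are within about half a degree of target. Whether the neural responses change is something I would have to test under both arrangements.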